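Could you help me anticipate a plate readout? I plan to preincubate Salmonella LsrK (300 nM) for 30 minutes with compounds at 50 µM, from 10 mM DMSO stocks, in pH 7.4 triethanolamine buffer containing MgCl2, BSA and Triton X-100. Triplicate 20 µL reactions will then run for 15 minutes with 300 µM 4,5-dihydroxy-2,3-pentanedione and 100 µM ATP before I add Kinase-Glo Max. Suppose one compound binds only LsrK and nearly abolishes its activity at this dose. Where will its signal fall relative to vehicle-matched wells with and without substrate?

Kinase-Glo Max reports the ATP remaining, so light falls as LsrK phosphorylates its substrate. Here, 300 µM substrate is enough to consume the 100 µM ATP, which lies within the reagent's linear range. Using half the ATP in 15 minutes would require about 11 turnovers per enzyme per minute, a modest rate for a kinase, so a clear window is plausible.

The solvent could narrow that window if it suppressed LsrK or luciferase. However, diluting 10 mM stocks to 50 µM gives only 0.5% DMSO, and less after detection reagent is added. Substantial interference usually takes several percent, and any small effect is shared by the vehicle-matched controls. Direct luciferase inhibition by the compound is excluded by the premise that it binds only LsrK.

The compound wells should therefore be bright, well above the vehicle wells with substrate and close to the vehicle wells without substrate. Residual activity would leave them slightly below that upper control: at 95% inhibition, they should recover roughly nine-tenths or more of the gap between the two controls.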